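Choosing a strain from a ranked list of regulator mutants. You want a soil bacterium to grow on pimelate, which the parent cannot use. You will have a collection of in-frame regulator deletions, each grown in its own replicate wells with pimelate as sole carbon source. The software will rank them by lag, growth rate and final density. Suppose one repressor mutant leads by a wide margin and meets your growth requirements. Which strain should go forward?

The usual choice is the top hit, which can disappoint when the ranking comes from a transposon pool. There, a poor grower can score enormously against nongrowing neighbors. In one Ralstonia strain on glutarate, robust growth requires also deleting a weakly enriched repressor, so a poorly growing top deletion calls for testing a double. Your ranking, however, comes from clean deletions grown separately. The leader's own growth is measured, and it meets your needs. No enrichment score stands in for that measurement, and no partner is needed. Take the top strain forward.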